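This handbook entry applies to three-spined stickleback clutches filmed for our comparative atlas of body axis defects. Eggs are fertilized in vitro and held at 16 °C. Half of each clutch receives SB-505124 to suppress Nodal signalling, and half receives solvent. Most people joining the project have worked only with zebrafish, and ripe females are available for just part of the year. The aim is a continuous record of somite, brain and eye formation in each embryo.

1. **Do not copy the zebrafish 4-cell start.** Safe timing can differ between species. Medaka reportedly disintegrate when dosed before the blastula stage, yet 7.5 µM given to blastulae produces somite loss, severe nervous system defects and frequent cyclopia. Whether stickleback share this sensitivity is unknown.
2. **Begin with 15 µM about 20 hours after fertilization.** This is a working condition at 16 °C. Use 1.5 µL of 10 mM stock per millilitre, and record the visible stage because clutches vary.
3. **For a new population, cross several starting stages with several doses.** Include blastulae and matched solvent controls. A dose series started wholly during cleavage could miss the usable window, while a start at gastrulation comes after Nodal has acted.
4. **Film for five days.** Development is slow at this temperature.
5. **Tally survival and malformations separately.** An embryo that has broken apart says nothing about patterning.
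6. **Adopt the stage that preserves survival and the lowest dose giving consistent defects.** The atlas needs embryos that stay whole throughout filming.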